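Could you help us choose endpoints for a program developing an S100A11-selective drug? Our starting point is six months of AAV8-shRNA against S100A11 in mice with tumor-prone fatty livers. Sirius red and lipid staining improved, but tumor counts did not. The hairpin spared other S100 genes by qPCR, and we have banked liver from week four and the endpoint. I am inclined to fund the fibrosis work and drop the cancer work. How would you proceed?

Hold that decision until you know whether your mice lost one protein or two. Prolonged S100A11 knockdown can lower liver S100A10 protein even when qPCR and a few days of cell culture look clean. Because S100A10 loss can lessen fibrosis and increase tumors in fatty liver, your data could oversell the indication you are funding and undersell the one you are dropping.

1. Start with the banked livers, since this step decides the rest. Measure S100A11 and S100A10 by western blot and RT-qPCR in the same samples. Use paralog-specific antibodies and about eight mice each from the treated and control-vector groups.
2. Normalize each measurement and divide by the control mean. Low S100A10 protein with normal mRNA suggests post-transcriptional loss. If both are low, suspect hairpin cross-targeting or transcriptional regulation.
3. Examine both time points, because knockdown can fade to about half within a few months. Unchanged fat at week four would not mean failure, as that benefit can take months.
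4. If S100A10 is down, add an S100A10-only knockdown group with matched depletion, keeping your diet, vector and duration. Labs have mixed results on whether this raises or lowers steatosis, so establish the direction yourselves. Do not subtract this group's effect, because the contributions may interact.
5. In that case, also restore S100A10 to control levels during S100A11 knockdown, and try a second hairpin. Benefits that survive restoration are the best grounds for a selective drug.
6. Analyze tumor number and volume separately, since tumors can be smaller without being fewer.

The secondary loss has limited support and may not occur in your model, and tumor masking remains a hypothesis. If S100A10 is preserved, choose endpoints from your existing data. If it falls, describe those data as effects of the knockdown treatment and keep the cancer question open until the restoration experiment is finished.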